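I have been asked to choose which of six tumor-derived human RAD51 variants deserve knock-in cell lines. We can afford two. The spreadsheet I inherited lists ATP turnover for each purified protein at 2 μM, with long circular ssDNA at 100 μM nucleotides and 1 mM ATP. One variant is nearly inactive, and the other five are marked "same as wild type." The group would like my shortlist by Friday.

I should remeasure near 6 μM nucleotides, or three per protomer, before crossing anything off. The spreadsheet used fifty per protomer. Wild-type RAD51 slows once DNA exceeds its optimum, and variants may slow less, so those five matches could include an almost twofold defect. I cannot assume they do, because such masking is documented only sparsely.

I'll run all seven proteins at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer, leaving protein and ATP unchanged. Above all, I need to see where my reference tops out.

Then I can sort the candidates by absolute rates, including those without DNA. A low peak in the usual place, unrescued by extra DNA, points away from weak binding. A late peak suggests trouble binding or assembling, so I would verify concentration and measure binding directly. Where optima coincide, I'll fit kcat and Km from triplicates spanning 5 μM to 1 mM ATP.

My finalists also need a strand exchange assay, since slow hydrolysis can leave that intact. Friday's list may have to be provisional.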